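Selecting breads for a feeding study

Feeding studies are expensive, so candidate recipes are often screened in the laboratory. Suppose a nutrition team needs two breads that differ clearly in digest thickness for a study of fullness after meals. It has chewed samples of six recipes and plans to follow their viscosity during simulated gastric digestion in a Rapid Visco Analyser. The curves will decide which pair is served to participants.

A hasty shortlist could mistake differences in mixing for differences in thickness, because a cohesive bolus can circle a smooth cup without breaking up. Retain the standard paddle and fit three vertical wall baffles, each 1 × 1 × 50 mm, set 120° apart. They narrow the gap to about 1 mm and provide edges that break the lump. Confirm that nothing rides on the paddle, then choose breads by comparing final baseline viscosities at equal solids. Preserve the brief spikes, which probably mark fragments catching and give a qualitative record of disintegration.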